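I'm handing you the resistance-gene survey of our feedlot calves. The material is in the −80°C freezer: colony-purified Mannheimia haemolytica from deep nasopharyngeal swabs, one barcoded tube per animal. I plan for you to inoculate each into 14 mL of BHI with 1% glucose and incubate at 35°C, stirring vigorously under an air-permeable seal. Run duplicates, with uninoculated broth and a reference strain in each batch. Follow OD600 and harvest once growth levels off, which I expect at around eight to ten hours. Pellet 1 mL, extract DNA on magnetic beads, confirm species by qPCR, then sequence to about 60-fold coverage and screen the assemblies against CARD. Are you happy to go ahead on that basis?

Picture the bacteria as they leave the freezer. After a lag, they find themselves in rich, well-aerated broth at 35°C, which suits Mannheimia haemolytica. They grow quickly and turn some of the glucose into acid, so the plateau may reflect falling pH as much as exhausted nutrients. If they then sit there, they may lose viability fairly quickly.

That would matter if we needed live cells for susceptibility testing, or RNA for expression. Here we only need their DNA, and a stressed or recently dead cell still carries its resistance genes. Prolonged lysis could reduce yield, but following OD600 and harvesting as growth levels off limits that wait. A millilitre should hold very roughly a billion cells, giving DNA on the microgram scale, which is ample for sequencing.

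Could they shed resistance while growing without antibiotics? We are allowing roughly five to fifteen generations, depending on the inoculum. Much of the resistance in this species sits on integrative elements copied with the chromosome, and native plasmids are unlikely to vanish from most of the population in one short culture. Adding antibiotic would instead suppress the susceptible isolates that belong in our survey.

A contaminant would enjoy this broth too, but we start from purified colonies in sealed cultures, with blanks to flag contaminated medium. The qPCR checks identity, and substantial mixtures should show in the sequence data. Sixty-fold coverage is comfortable for detecting acquired genes. One isolate per calf will not capture every strain carried, and CARD finds only known determinants, but those points set the survey's scope without undermining it.

I am fairly confident that the genes in each frozen isolate will still be there when we extract its DNA, and none of these risks looks large enough to justify a change. I am happy to go ahead as planned.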